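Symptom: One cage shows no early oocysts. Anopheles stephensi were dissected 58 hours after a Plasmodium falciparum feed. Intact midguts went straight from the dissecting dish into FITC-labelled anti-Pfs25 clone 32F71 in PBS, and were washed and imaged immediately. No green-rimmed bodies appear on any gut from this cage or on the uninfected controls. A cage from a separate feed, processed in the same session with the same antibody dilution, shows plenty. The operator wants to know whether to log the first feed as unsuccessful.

Likely cause: The feed produced little or no midgut infection.

Reasoning: Blank guts are misleading when 32F71 is applied after paraformaldehyde, because the antibody apparently cannot recognise ookinetes fixed that way, and fixed oocysts cannot be assumed to stain either. These guts went into antibody unfixed, so that explanation does not apply. They were also collected within the 56–62 hour window for early oocysts, and the other cage shows that the antibody and microscope were working. The negative result can be read in the ordinary way.

Action: Log the feed as having no detectable early oocysts, and record how many guts were examined, since a small sample can miss a rare infection. Leave the staining protocol as it is. Review the usual causes of a poor feed, including the quality of the blood sample, the feeder temperature, whether unfed females were removed and the insectary conditions. Let the remaining mosquitoes go on to their routine day 10 oocyst count, and add that figure to the record.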